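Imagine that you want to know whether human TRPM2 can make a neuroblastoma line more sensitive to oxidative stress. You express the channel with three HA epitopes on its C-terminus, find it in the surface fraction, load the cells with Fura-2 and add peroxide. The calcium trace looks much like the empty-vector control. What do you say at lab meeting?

Say that TRPM2 does nothing in these cells, and you may be blaming biology for your construct. Three HA copies at that end almost wipe out the human channel's peroxide response, and even ADP-ribose delivered by pipette gives weak currents. The protein still gets to the membrane, so your blot looks reassuring.

Keep just the first HA, put a stop codon right behind it, and most of the activity should return. We lack proof that recovery is complete, so run untagged channel alongside when you repeat the imaging. Then ask your question about stress.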